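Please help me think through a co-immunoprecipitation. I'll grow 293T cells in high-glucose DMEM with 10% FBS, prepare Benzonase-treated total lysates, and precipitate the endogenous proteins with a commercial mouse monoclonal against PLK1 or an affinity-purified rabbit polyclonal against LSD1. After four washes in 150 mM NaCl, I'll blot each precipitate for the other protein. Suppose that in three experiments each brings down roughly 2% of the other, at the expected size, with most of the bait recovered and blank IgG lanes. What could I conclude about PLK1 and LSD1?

Reciprocal recovery with two independent antibodies makes cross-reactivity an unlikely explanation, and the blank IgG lanes argue against sticking to beads or immunoglobulin. Both proteins can associate with chromatin, but Benzonase makes a DNA or RNA bridge unlikely.

Is 2% too little to mean anything? It would be if the controls brought down a similar amount or the bands came and went, but yours recur in three experiments above blank backgrounds. Since you recover most of the bait, the figure suggests that only a small share of each protein remains associated through lysis and washing. That is reasonable for PLK1, which has many transient partners and peaks in G2 and mitosis, a minority of an unsynchronised culture. Complexes can also dissociate during washing, so 2% is not a precise measure of occupancy in cells.

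You could conclude that a small fraction of endogenous PLK1 and LSD1 associate specifically and reproducibly in 293T lysates, probably independently of nucleic acids, either directly or through other proteins in a shared complex.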